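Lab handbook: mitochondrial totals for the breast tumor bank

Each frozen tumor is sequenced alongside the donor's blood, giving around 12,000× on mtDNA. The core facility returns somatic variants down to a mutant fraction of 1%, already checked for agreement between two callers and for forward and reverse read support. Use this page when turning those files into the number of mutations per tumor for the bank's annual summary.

These files arise from reads carrying both real mutations and systematic errors, which can survive deep coverage and all the facility's checks.

1. Count only variants above 5% by default, because a pile-up at 1–5% may be largely artifact.
2. Compare substitution spectra at 1–2%, 2–3% and 3–5% with the spectrum above 5%, because extra T>G and weakened strand bias expose false calls.
3. Go lower only if every added band matches, since abnormal bands inflate totals.
4. Label mismatched bands unresolved, because they may also contain real mutations.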